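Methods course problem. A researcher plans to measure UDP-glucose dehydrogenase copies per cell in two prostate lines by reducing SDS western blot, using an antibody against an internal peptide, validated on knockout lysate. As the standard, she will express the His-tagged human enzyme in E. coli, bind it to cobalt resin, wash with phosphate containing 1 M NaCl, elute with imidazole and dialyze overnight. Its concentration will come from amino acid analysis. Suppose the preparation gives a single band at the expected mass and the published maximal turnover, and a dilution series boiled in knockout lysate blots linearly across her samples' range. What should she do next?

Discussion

The calculation converts band intensity into moles of enzyme, so two conditions must hold. The amount of standard must be known, and a molecule of standard must give the same signal as a molecule from the cells. We can test the preparation against each.

Begin with the amount. Amino acid analysis counts contaminating protein along with the enzyme, but the single band and full turnover together argue against substantial contamination. Bound nucleotide or leftover imidazole could distort an ultraviolet reading, which she is not using. She need only convert the analysis to moles with the tagged sequence.

Next, consider assembly. The human enzyme forms hexamers, and a wash in 1 M NaCl might disturb their association. However, the dialyzed material is fully active, and boiling in reducing SDS takes both standard and cellular enzyme down to unfolded chains. Their earlier state therefore has no bearing on the signal, and the result will be a count of subunits.

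Then consider recognition. The antibody binds an internal peptide, away from the terminal tag, and the few added residues should barely affect transfer. Bacteria would omit mammalian modifications, but that matters only if a large share of the cellular enzyme is modified within the epitope, and nothing here suggests it. Finally, surrounding proteins can alter transfer and antibody access. Diluting the standard in knockout lysate already reproduces that background, while the linear response covers the range she needs.

None of these objections survives, so she can proceed with good confidence to the measurement. She should lyse a counted number of cells from independent cultures of each line and run them on the same blots as the standard series. She then interpolates the moles in each band, multiplies by Avogadro's number and divides by the cell equivalents loaded. For example, one femtomole from a thousand cells would correspond to about 600,000 copies per cell, reported as subunits.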